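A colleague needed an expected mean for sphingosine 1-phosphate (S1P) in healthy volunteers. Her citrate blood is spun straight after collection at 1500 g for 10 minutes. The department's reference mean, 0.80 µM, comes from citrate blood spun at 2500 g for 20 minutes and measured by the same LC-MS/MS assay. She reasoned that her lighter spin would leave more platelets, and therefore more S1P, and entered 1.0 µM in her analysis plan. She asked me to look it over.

The upward adjustment is unsupported and may point the wrong way. Platelets add a great deal of S1P after a very gentle spin, such as 300 g for 15 minutes, but 1000–2000 g for 10 minutes can remove most of them. Spinning citrate blood at 2000 g or more for 20 minutes can then raise S1P slightly, possibly because compressed erythrocytes release it. Her reference may thus be the higher value. The mechanism is unproven and laboratories report mixed results, so she should check as follows.

1. Count residual platelets in both preparations. This matters most, because identical settings clear platelets differently between labs, for unknown reasons.
2. If many remain, re-spin the separated plasma at 15,000 g for 10 minutes before freezing, and count again. Predict a large excess only for plasma that is platelet-rich.
3. Once counts confirm removal, expect a mean somewhat below the reference. A placeholder is 0.9 × 0.80 = 0.72 µM, with the 0.9 clearly labelled as a guess.
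4. Split fresh blood from each of several donors between the two complete protocols. Calculate the factor as exp(mean(ln(new/reference))) and multiply 0.80 µM by it. For a 95% confidence interval, exponentiate the mean log ratio ± t × SD/√n, using the SD of the log ratios and n − 1 degrees of freedom.
5. Confirm that both datasets treat the nominal 10% citrate dilution alike, since a mismatch is as large as the proposed adjustment.
6. If possible, calculate the Spearman correlation of S1P with its carrier, apolipoprotein M. Roughly 0.6 is expected in healthy donors, while high S1P with weak correlation suggests platelets or clotting. A good correlation cannot exclude a rise from hard spinning, so she still needs the paired samples.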